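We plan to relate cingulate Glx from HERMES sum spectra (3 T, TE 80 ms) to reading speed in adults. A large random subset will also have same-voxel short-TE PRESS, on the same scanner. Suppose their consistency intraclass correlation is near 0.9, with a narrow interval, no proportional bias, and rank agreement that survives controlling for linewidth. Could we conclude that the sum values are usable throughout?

You are letting one measurement stand in for another, which misleads when the substitute shuffles people's order. That can happen with adult HERMES. Sum Glx can scatter more than Glx from the GABA difference spectrum and track linewidth, and neither reliably preserves the PRESS ranking, however it is rescaled. Findings differ between labs, so each needs its own check.

Your paired subset is that check. Consistency comfortably above 0.75, in your own population, region and scanner, would show that the order is preserved. On that result, yes: use the sum values for the whole cohort and run the correlation as planned.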